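You might look at normal staining for the enzyme glucocerebrosidase and declare it unaffected. In one inherited dementia, you would be wrong. The cortex loses mature enzyme while an unfinished form builds up, and an antibody that binds both reports little change.

Or grind up cells from a blood vessel's lining, and the regulator DLC1 seems to do nothing to its target, Rho. Image just the bottom membrane, though, and Rho activation there is blocked. Each assay adds together things that behave differently, and loses the effect in the addition.

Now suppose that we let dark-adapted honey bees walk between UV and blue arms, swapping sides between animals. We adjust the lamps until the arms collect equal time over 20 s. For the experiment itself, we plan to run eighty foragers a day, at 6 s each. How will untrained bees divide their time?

Our calibration adds early seconds to late ones, so a deficit in one period can be repaid in the other, much as unfinished enzyme makes up for mature. The short trial, like that membrane image, isolates one part.

Which way will it lean? For that you need to know bees. They stay longer in UV, and probably for this reason time matching dims it until about two thirds enter blue first. UV overtakes only after ten seconds or so. Expect a blue preference, which you might wrongly call learning.

A time match holds only for its own window. So run several intensity ratios at 6 s, calculate the difference in arm times divided by their sum, and find where that crosses zero against log ratio. Then take fresh bees and examine first choices and the second-by-second curves separately.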